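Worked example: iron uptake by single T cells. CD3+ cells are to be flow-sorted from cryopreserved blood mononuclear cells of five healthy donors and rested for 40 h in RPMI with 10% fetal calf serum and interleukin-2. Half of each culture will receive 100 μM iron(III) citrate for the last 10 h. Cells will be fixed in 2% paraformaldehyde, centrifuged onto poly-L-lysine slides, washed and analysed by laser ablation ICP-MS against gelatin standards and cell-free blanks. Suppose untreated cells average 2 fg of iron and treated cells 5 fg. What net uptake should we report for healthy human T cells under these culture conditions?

The iron starts in the medium, where it is held by citrate and serum proteins, and reaches cells that have been frozen and thawed. Thawing does disturb metabolism, but iron is added only after 30 h of recovery in serum and interleukin-2, and both halves share that history. A modest difference from fresh cells could remain, but there is little reason to expect a large one.

Dissolved iron left outside the cells is removed by washing, and cell-free blanks account for slide background. Some ferric iron may remain attached to membranes, so the measurement is of total cell-associated iron. Fixation and washing can release part of the small labile pool, but iron taken up over 10 h should be largely in ferritin and other proteins that paraformaldehyde retains. These effects qualify the figure without being likely to overturn it. Ablation then samples the whole cell, with gelatin providing a reasonable protein matrix for calibration.

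The net uptake to report is 5 − 2 = 3 fg per cell over 10 h, equivalent to about 54 amol or a 2.5-fold rise in iron content. It should be described as the net gain in cell-associated iron in previously cryopreserved, rested T cells exposed to 100 μM iron(III) citrate and measured after fixation.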